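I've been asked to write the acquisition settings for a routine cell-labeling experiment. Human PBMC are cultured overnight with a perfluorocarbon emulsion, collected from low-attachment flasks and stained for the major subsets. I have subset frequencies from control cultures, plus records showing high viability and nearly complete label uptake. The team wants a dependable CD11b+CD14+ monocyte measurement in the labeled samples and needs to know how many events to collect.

A quick calculation from control frequencies could promise ten times more monocytes than we will see, and tripling the events wouldn't rescue it. Labeling can largely empty that gate, possibly through adherence or CD14 internalization, while viability stays high.

I'll assume 5–12% of the matched unlabeled frequency remains, and set live events to desired monocytes / (unlabeled fraction × 0.05). That is twenty times the naive figure. Because the factor rests on sparse evidence, I'll check it in split cultures from several donors, recording absolute monocyte recovery as its own quality measure.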